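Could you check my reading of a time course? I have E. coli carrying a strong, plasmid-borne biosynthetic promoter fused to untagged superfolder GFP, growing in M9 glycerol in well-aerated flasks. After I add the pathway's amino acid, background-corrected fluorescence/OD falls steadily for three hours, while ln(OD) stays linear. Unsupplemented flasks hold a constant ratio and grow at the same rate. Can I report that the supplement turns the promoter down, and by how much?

Yes, the ordinary reading is sound. A falling ratio can mislead when the flavin-binding reporters EcFbFP or PpFbFP are strongly expressed in minimal medium, especially on glycerol. Those proteins lose signal partly through degradation, and perhaps because flavin runs short. Your reporter is superfolder GFP, which is stable, needs no flavin, and has the oxygen it requires to mature. You have no reason to rebuild the construct.

Go ahead with the data you have. Call the corrected ratio c. For each flask, fit ln(OD) against time to get the growth rate μ, and fit ln(c) over the same interval to get the slope s. Omit the first readings after supplementation, when previously made GFP is still maturing.

Calculate production per biomass as c(μ + s), then divide the supplemented value by the control value. This is more informative than comparing endpoints, because old GFP lingers until growth dilutes it. If c halves with each doubling, production has essentially stopped. Report the reduction in expression with its spread across independent flasks.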